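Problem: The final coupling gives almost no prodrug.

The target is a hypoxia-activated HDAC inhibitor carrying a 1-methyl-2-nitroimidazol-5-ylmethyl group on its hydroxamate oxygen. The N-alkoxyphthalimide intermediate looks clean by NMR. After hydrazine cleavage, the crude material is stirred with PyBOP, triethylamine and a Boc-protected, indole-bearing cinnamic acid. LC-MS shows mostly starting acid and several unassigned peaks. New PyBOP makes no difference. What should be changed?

Likely cause: The nitroimidazolylmethyl hydroxylamine released from the phthalimide is unstable. How and how fast it decomposes are unknown, so chilling it or hurrying may not help.

Remedy: Avoid that intermediate by making the hydroxamic acid first and then alkylating it.

1. Activate the protected acid with carbonyldiimidazole (1.5 equivalents) in dry THF for one hour. Stir with hydroxylamine hydrochloride (2 equivalents) for 18 hours and isolate the product.
2. Convert the nitroimidazolyl methanol to its chloride, handling it as a potent alkylator.
3. Treat the hydroxamic acid with sodium hydride in dry DMF at −5 °C for 20 minutes. Add the chloride and stir for 18 hours, allowing it to reach room temperature. Pilot with 1.0–1.1 equivalents of each reagent, expecting roughly 70–85% O-alkyl product. Keep batches small and unheated, because NaH/DMF can run away.
4. Remove Boc with TFA and triisopropylsilane in dichloromethane, then purify by reversed-phase HPLC.

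Verification: Alkylation adds 139 Da at either nitrogen or oxygen. Confirm oxygen attachment by carbon NMR and loss of the ferric chloride color.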